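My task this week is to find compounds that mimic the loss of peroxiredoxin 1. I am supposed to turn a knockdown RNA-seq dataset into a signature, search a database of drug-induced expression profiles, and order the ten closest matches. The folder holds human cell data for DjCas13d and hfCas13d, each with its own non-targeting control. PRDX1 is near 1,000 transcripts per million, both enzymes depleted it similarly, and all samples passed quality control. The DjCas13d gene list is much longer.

The longer list is tempting, but whatever goes into my signature determines what we buy. PRDX1 is highly abundant, and every bound copy can set Cas13d cutting neighboring RNAs. With such targets, DjCas13d can move hundreds of genes even though the rRNA passes inspection. I could end up ordering compounds that resemble general RNA damage.

Similar depletion should produce similar biology, so I cannot credit the extra genes to PRDX1. For a transcript in the top 5%, hfCas13d is the appropriate source because it usually causes far fewer unrelated changes.

I will compare hfCas13d targeting samples with their own controls, take the significant genes in each direction, and leave out anything seen only with DjCas13d. If the signature is too short to search, I will say so instead of padding it.

Reports on these enzymes conflict, so I will also check whether Cas13d reads fell upon targeting in each arm. Before ordering, I want the strongest signature genes reproduced with siRNA, because even hfCas13d can cut some bystanders.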